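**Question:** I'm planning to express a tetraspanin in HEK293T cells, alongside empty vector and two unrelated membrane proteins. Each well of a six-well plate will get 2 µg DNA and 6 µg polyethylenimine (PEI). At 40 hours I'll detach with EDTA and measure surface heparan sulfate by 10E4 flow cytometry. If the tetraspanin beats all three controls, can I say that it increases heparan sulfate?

**Best answer:** Every reference sample you list has been through a treatment that can move your readout. In such a design, "higher than control" can mean either that the test group gained something or that it lost less. Adding more treated controls won't tell you which.

Here the treatment is PEI, which binds heparan sulfate proteoglycans and encourages cells to take them in. All three controls could sink together. If your tetraspanin counteracts that, it will come top even with no influence on resting levels. Ephrin-B1 probably behaves this way, though whether other proteins do is uncertain.

So you could claim only higher staining after PEI transfection, however carefully you match doses. To say more, repeat the comparison with Lipofectamine, add untreated wells and harvest everything together. Check first that the lipid's empty-vector wells stain like untreated cells, since lipids can interact with proteoglycans too. Confirm similar surface tetraspanin with both reagents, using a probe that doesn't bind heparan sulfate.

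A rise with both reagents that also exceeds untreated cells supports your claim. A rise confined to PEI, climbing back toward the untreated value, suggests protection and should be described as PEI-dependent.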